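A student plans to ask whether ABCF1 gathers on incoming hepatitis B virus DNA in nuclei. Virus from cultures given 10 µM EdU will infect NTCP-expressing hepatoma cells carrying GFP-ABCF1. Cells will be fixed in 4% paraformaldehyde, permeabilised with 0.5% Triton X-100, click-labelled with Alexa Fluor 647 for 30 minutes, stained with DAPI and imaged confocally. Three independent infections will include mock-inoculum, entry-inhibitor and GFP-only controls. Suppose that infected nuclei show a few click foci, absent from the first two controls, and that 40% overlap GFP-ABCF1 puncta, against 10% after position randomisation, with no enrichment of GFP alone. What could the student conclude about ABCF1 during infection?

The first question is whether the foci are incoming viral DNA, since an inoculum from EdU-treated cultures can also carry free EdU and labelled cellular DNA. Those contaminants should reach cells whether or not NTCP-mediated entry is blocked. The absence of foci with the entry inhibitor therefore argues strongly that they are genomes delivered by the normal route.

EdU might also make those genomes behave abnormally. It could lower virus yield or impair later transcription and replication, but the genomes being scored have already been packaged, secreted and delivered to nuclei, and the measurement requires no further replication. To overturn the result, EdU itself would have to cause most of the ABCF1 recruitment, perhaps by being recognised as damage. That is possible, but nothing here points to it, and normal incoming hepatitis B DNA already carries a gap and other structures that engage repair proteins.

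Finally, two signals can overlap simply because both are excluded from regions such as nucleoli. Raising chance overlap from 10% to 40% would require both to be confined to roughly a quarter of the area used for randomisation. With positions randomised within the nucleus, nucleolar exclusion is much too small to do that. The GFP-only result also argues against bleed-through or attraction of the tag.

The student could reasonably conclude that GFP-ABCF1 gathers at a substantial subset of incoming viral genomes in nuclei, about four times as often as chance predicts. This supports recruitment during infection, as observed for the tagged protein at confocal resolution. Whether ABCF1 binds the DNA directly, whether those genomes have become cccDNA, and whether the association restricts infection are separate questions.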